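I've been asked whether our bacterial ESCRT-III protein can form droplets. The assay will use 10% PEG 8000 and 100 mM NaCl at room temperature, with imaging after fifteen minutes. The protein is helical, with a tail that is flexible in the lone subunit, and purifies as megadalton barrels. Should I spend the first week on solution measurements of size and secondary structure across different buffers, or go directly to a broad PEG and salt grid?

The question is about what the chains can do, yet the tube holds chains already built into something. Building a large structure can fold and occupy the loose stretches that would otherwise make the many weak contacts of a liquid. Crowding then probably just presses finished particles into clumps.

Here the finished particles are barrels, and the tail is the stretch likely to be unavailable. I could fill a whole grid with irregular aggregates and report that the protein doesn't condense, without ever having tested its free subunits.

So the solution measurements come first, and their job is to find how to take the barrels apart. I'll titrate urea, following size by light scattering and folding by circular dichroism, and choose the lowest concentration that dissociates the barrels while sparing the core. Some helicity will go with disassembly. For this protein, about 3 M is the place to start.

The protein must meet urea before crowder and salt, and stay in it. I'll mix 64 µM protein in 4 M urea with an equal volume of 2 M urea, 200 mM NaCl and 20% PEG, both buffered. I'll also request an assembly-defective mutant, which should give droplets without urea if disassembly, rather than denaturation, is what matters.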